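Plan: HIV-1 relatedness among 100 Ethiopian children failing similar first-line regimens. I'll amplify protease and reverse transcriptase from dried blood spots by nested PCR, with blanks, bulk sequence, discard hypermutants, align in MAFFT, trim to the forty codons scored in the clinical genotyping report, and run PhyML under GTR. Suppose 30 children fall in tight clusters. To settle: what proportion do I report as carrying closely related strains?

A misleading tree could emerge here despite clean blanks and good sequences, because neither checks the trimming step. The forty codons scored in a clinical report are drug-resistance positions. Children failing similar regimens independently acquire the same changes there, so unrelated viruses can look alike. GTR does not account for this convergent selection, and PhyML will interpret it as shared ancestry.

In a full protease and reverse transcriptase alignment of roughly 1,000 bases or more, other positions usually outweigh that effect. Here only 120 bases remain, concentrated at the selected sites, and most of the evidence about ancestry has been discarded. Such short sequences can also match simply because too few positions vary. These effects could plausibly account for most or all of the 30 clustered children.

No proportion should be reported from this tree, since the apparent 30% most likely reflects shared resistance patterns and poor resolution. The trimming should be reversed, keeping the full sequences and masking the resistance codons. The tree should then be rebuilt with Ethiopian subtype C references, using predefined branch-support and genetic-distance thresholds. The reportable proportion is the fraction of successfully sequenced children who cluster in that analysis, and it will probably be well below 30%.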